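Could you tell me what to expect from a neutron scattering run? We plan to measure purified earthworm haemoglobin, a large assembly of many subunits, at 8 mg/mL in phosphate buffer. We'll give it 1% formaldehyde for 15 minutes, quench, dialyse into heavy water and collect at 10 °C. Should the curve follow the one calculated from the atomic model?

Your only view of the assembly will come after a reaction meant to hold it still. Such treatments can distort soft objects or stick them together, and the instrument reports whatever results. Sturgeon sperm offer an example: a routine stain swells their heads even after fixation. The mechanism there is unknown, but the measured size includes the preparation's contribution, as yours would.

With your particles loose in solution while being linked, I'd suspect extra intensity at low angles and blurred oscillations. You might then conclude that the haemoglobin is larger or less orderly than its model. The 1% formaldehyde used on cells can aggregate purified proteins and disrupt assemblies within ten minutes. That knowledge comes from X-ray scattering on only a few proteins, so yours needs checking directly.

I would switch to BS³, which at 1-10 mM leaves those proteins' curves essentially unchanged for up to an hour. Try 1 mM, freshly dissolved, for 30 minutes, then quench with 20-50 mM Tris, pH 8. If you must keep formaldehyde, use 0.1% and stop by 20 minutes. Dialyse an untreated portion alongside, and proceed only with a treatment that reproduces its low-angle intensity and oscillations.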